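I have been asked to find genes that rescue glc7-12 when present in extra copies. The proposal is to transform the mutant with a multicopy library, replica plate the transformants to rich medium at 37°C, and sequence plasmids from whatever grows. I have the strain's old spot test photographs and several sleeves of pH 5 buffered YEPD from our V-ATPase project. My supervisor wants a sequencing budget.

My budget depends on unrescued cells failing to grow, and on these plates I expect them to grow. Buffering YEPD to pH 5 lets glc7-12, like rsp5-1, form colonies at 37°C, although either grows very poorly there when combined with a vma deletion. With our single mutant, nearly every transformant could look like a hit.

That expectation rests on little evidence, so I will first spot the empty-vector mutant and wild type on both buffered and unbuffered YEPD, at 25°C and 37°C. I will cost the screen using whichever medium stops the mutant, most likely the unbuffered one.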